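Gold particles just 12 nm across, attached to antibodies, can barely label agrin in the kidney's basement membrane, although fluorescence shows it clearly. The crosslinked mesh probably holds them back. What strikes me in this reading is that a cell-surface control can label perfectly well. An exposed control shows that a reagent is active, but not that it gets anywhere difficult.

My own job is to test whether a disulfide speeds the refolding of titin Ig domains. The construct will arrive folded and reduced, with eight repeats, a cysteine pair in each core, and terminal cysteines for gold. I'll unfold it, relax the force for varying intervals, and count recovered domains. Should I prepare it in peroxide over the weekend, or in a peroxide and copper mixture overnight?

My confidence in plain peroxide comes from exposed thiols, which are my equivalent of that surface control. The sites I care about lie deep in packed material, where a reagent may scarcely arrive. The core pair is my agrin, and the fold is probably my mesh. Such pairs are indeed still mostly reduced after days in 0.3% peroxide. I'd be comparing two largely reduced samples and could miss a real effect on refolding.

The microscopists add a bridging antibody, which is no help to me. My remedy has to come from experience with titin, and that favours the copper mixture. I'll remove reductants and chelators, add 1 mM CuCl₂ and 0.3% peroxide, and leave aliquots overnight at 4 °C and room temperature. Each then gets 20 mM TCEP for 30–60 minutes on ice, to recover the anchors while keeping the buried bonds, followed by size exclusion. I'll use whichever gives the larger share of shortened unfolding steps.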